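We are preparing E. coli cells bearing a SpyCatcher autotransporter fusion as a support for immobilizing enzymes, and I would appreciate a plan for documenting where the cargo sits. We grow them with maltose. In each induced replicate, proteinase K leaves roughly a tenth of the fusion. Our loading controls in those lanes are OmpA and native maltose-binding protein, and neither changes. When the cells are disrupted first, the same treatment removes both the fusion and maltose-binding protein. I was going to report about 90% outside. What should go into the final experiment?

Your reading is sound, and you can keep the simple calculation. It would fail if the fusion destabilized the envelope and allowed digestion inside the cell. OmpA alone cannot exclude that, because it can persist while a large part of the soluble periplasmic protein is destroyed. However, maltose-binding protein is itself soluble and periplasmic. It is digestible under your conditions and fully retained in the induced cells, so leakage does not explain your result.

For the final experiment, proceed as follows.

1. Take a mock portion and a treated portion from every induced culture. Keep the digestion conditions that already work for you. For reference, a common starting point is 100 µg/ml proteinase K at 37 °C for 30 minutes, followed by PMSF to stop the reaction.
2. Probe each pair for the fusion and both of your existing controls. Include the disrupted sample in the figure, because it shows that protection comes from the envelope.
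3. Quantify unsaturated bands and divide treated by mock. If the fraction of fusion remaining is F, the accessible fraction is 1 − F. A tenth remaining gives your figure of about 90%. With the soluble protein completely preserved, there is no background loss to allow for.
4. Stain unpermeabilized cells with an antibody against the cargo or its tag, using a known surface construct as the positive control and a periplasmic construct as the negative. This supplies independent evidence of location. If staining is unexpectedly weak, consider whether the epitope is hidden.
5. Take phase-contrast pictures during that session and note any elongated cells, as a routine record of stress.
6. Report the estimate with its replicate variation, and describe it as semi-quantitative.

You have no reason to lower induction or move the digestion onto ice. Keep the maltose-binding protein antibody in use when you change cargo, since envelope damage depends on the construct.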